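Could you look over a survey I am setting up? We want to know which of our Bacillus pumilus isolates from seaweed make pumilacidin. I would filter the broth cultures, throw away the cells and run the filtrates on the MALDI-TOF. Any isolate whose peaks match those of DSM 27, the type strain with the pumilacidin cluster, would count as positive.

Keep the cells, and change the comparator. Pumilacidin is found mostly in cell surface extracts, with little signal in the liquid, and DSM 27 shows none despite its cluster. Your matches could easily be bacillibactin, a siderophore often seen in supernatants at m/z 883.4, 905.4 and 921.4 from producers and nonproducers alike.

First, obtain a strain with chemically demonstrated pumilacidin production. Incubate it along with the seaweed isolates at 30°C in tryptic soy broth, and draw samples from the same flasks at 24 and 72 hours.

Next, suspend a loop of each pellet in 50 μl of 50% acetonitrile with 0.1% trifluoroacetic acid, vortex for 15 minutes and spin. Spot the extracts and supernatants individually with cyano-hydroxycinnamic acid, and scan m/z 400–3500 in positive reflector mode.

Finally, read the control's surface extract before any others. Once it shows pumilacidin, you can report blank isolates as having none detectable under your conditions. Count an isolate as positive when its own peaks fragment as pumilacidin, and remove the DSM 27 match from your scoring.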